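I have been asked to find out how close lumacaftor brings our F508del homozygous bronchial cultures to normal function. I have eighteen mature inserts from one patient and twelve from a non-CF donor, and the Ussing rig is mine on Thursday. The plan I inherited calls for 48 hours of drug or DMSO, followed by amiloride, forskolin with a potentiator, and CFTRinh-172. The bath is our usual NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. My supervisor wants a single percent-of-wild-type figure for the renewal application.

That recipe has no phosphate, and I need to fix this first. Without it, I should expect lumacaftor-rescued current to come out roughly 2.5- to 4-fold lower. Wild-type current holds steady, so dividing by my healthy donor would pass the whole shortfall into the final figure. Flat baselines and full inhibitor block would give me no warning, and the phosphate in the growth medium won't protect the recording.

Here is my plan.

1. I will put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, cutting KCl to allow for the 4.9 mM potassium they bring.
2. I will store calcium and phosphate as separate stocks, mix, adjust to pH 7.4 at 37°C, and look for precipitate.
3. I will keep sodium on the apical side, since the benefit disappears without it. Any chloride gradient gets made with sodium gluconate, and amiloride will silence the sodium channels.
4. I will run lumacaftor, DMSO and non-CF inserts in the same solutions, taking the drop after CFTRinh-172 as I.
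5. I will report 100 × I(corrected)/I(wild-type), with the DMSO percentage next to it.
6. I will record matched inserts without phosphate, using potassium gluconate to equalize potassium while chloride and pH stay fixed. I(with)/I(without) should be above one for corrected cells and about one for the healthy donor.
7. On a spare corrected insert in phosphate-free saline, I will add pH-matched phosphate apically after stimulation and wait ten minutes. I will finish with CFTRinh-172, because phosphate transport can generate current too.

The paired inserts are worth using because the evidence is narrow. Sodium-coupled uptake probably helps the mutant channel open, but that is unproven, and so is the best concentration. Since 3.6 mM exceeds plasma levels, the application should state the buffer and make no clinical claim from it.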